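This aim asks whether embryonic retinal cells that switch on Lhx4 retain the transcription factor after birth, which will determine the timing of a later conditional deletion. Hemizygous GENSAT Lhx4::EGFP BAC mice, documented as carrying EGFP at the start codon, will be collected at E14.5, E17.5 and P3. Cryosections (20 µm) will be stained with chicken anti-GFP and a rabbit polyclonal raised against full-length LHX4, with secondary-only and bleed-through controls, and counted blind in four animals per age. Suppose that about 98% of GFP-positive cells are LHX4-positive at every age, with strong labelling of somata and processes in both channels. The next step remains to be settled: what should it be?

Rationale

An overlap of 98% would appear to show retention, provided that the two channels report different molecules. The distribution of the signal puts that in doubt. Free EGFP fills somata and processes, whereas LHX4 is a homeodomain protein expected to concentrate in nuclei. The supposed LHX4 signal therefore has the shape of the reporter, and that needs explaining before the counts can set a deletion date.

Could the reporter itself carry LHX4 epitopes? Insertion at the start codon describes the intended construct, and nothing in this aim verifies the actual junction. If even a short stretch of coding sequence remained in frame with EGFP, the product could fill the cell, and a polyclonal against full-length LHX4 could bind it. Overlap would then approach 100% whether or not the endogenous protein persisted. Secondary-only and bleed-through controls would both stay clean.

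The next step is therefore to stain transgenic and nontransgenic littermates at E14.5 and P3 with the rabbit antibody alone, which also removes any cross-reaction with the chicken primary. Process labelling confined to carriers would implicate the transgene product. The junction from the 5′ untranslated region into EGFP will also be sequenced and translated to look for retained residues. If the antibody detects the reporter, the 98% will be discarded, and retention will be measured with an antibody against a region absent from the transgene product before the deletion is timed.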